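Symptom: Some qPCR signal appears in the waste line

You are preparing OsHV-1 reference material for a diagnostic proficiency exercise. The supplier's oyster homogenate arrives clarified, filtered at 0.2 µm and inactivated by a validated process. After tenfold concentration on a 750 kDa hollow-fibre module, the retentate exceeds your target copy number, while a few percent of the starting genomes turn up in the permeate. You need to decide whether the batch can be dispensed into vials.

Most people would check the recovery and carry on with the retentate, and that is the correct response here.

Multiply concentration by volume to obtain total genomes in the feed, retentate and permeate. Divide the retentate total by the feed total to get recovery. If this meets your specification, mix the concentrate, dilute it to the target value and dispense it. Assay several vials to confirm that they agree.

Passage of a few percent becomes a serious matter when the feed contains live virus and the permeate is meant to be harmless. Infectious OsHV-1 can cross a 750 kDa membrane, and a twentieth of a heavy dose may kill injected oysters about as readily as the whole dose. Such work calls for a tighter membrane, checked by a survival assay.

Your homogenate was inactivated before it reached the module, so there is no infectivity to carry over. The signal in the waste represents only a small loss of template. Keep the 750 kDa module, record the recovery and release the batch through your normal checks.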